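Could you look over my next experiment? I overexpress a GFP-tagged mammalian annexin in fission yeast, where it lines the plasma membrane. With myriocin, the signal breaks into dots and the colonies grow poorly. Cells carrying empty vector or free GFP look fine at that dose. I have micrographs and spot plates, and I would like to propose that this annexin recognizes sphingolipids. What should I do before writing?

First find out whether a harmless protein sent to the same membrane does this too. When sphingolipid synthesis is blocked, even GFP with a plasma membrane anchor can form puncta and become toxic. Free GFP and empty vector barely load membrane trafficking, so they would miss that.

Fuse the last nine residues of budding yeast Ras2 or Ste18 to GFP's extreme C terminus, using your annexin's vector and promoter. The evidence comes from budding yeast, so verify that in your untreated cells this protein reaches the surface, leaves growth normal and is about as abundant as the annexin.

Run annexin, anchored GFP, free GFP and a binding-impaired annexin with and without myriocin, at a dose the free GFP cells tolerate. Count cells with dots once expression is established. Separately, divide each construct's treated growth by its untreated growth.

If anchored GFP keeps pace with the annexin, report a general defect in handling membrane-targeted proteins. The dots then offer no evidence of lipid recognition. If the annexin responds more strongly, pursue only that excess as possibly specific.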